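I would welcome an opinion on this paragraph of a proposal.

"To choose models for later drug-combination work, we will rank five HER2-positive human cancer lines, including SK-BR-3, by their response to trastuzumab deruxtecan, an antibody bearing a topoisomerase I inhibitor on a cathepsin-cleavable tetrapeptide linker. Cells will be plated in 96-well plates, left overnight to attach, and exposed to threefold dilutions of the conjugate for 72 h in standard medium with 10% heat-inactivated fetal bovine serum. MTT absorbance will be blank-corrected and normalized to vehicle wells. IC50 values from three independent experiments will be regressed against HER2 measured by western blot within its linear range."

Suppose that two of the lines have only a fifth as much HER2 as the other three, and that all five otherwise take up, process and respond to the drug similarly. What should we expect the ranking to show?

Let's follow the drug. The conjugate binds HER2, enters the cell and releases its payload in lysosomes. With everything downstream similar, a fifth as much HER2 means less payload delivered at a given concentration.

Could we lose that dependence through cleavage in the medium? Free payload crosses membranes, so it would kill regardless of HER2. However, this linker is designed to survive in plasma, and we have only 10% heat-inactivated serum at near-neutral pH, which is poor territory for lysosomal cathepsins. Suppose, as a rough and generous estimate, that 1% is released over 72 h. With about eight payloads per antibody, 1 nM conjugate gives 0.08 nM free drug, below the roughly nanomolar levels needed. That could contribute at around 100 nM conjugate, but erasing the difference at receptor-binding concentrations would require far more cleavage than is plausible.

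We should also consider timing. Topoisomerase I poisons act mainly during replication, so 72 h may give shallow curves. Since the lines respond similarly to the payload, this should limit the depth of killing without reversing their order.

We should therefore expect the three HER2-rich lines to rank as most sensitive, and the two lower-expressing lines to show higher IC50 values, with little meaningful ordering within either group. The gap need not be fivefold, because receptor binding saturates. If a line never reaches 50% inhibition, we report its IC50 as above the top dose. The plan is sound for this ranking.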